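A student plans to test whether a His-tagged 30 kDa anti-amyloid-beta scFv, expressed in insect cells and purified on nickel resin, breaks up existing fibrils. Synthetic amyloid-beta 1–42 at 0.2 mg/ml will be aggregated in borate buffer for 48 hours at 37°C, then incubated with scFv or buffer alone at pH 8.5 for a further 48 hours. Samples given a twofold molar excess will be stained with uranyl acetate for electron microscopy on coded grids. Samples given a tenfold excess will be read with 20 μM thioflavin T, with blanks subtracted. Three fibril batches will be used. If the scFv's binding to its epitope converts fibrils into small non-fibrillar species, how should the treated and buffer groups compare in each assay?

Across the three batches, treated grids should show fewer, shorter fibrils and more small globular or amorphous material, while buffer grids retain abundant long fibrils. Treated samples should also give much lower blank-subtracted thioflavin T fluorescence.

The dye brightens on binding the stacked beta-sheets of fibrils, so converting them into non-fibrillar species removes its binding sites as well as the filaments seen by microscopy.

Could so much protein do this regardless of specificity? The peptide is roughly 44 μM, so the twofold and tenfold excesses are about 2.7 and 13 mg/ml of scFv. The higher level could affect the dye reading somewhat, making the exact percentage drop less reliable. However, dye interference cannot alter the micrographs, which use a fifth as much scFv. Preformed amyloid is also very stable, and unrelated proteins generally slow its growth far more readily than they dismantle it. A non-binding scFv would formally confirm epitope dependence, but the prediction stands: both assays should show less fibrillar amyloid after treatment.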